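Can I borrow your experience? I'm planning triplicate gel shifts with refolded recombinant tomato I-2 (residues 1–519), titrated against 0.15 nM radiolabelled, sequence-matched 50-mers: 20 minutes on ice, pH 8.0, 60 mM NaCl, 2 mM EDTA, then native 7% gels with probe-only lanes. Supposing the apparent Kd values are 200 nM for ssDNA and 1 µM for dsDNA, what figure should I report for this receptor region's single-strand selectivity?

Selectivity is the ratio of the two dissociation constants, provided they are comparable. Yours should be, since the probes match in length and sequence, the conditions are shared, and 0.15 nM probe is far too little to deplete the protein.

Refolding could leave some protein inactive, but that inflates both apparent Kd values equally. If only half were active, the true values would be 100 and 500 nM, with the same ratio. To create the preference, a misfolded population would have to dominate binding and favour ssDNA itself. Nothing you describe points to that, though material stuck in the wells would make me reconsider. The complexes could also dissociate at different rates in the gel, but quantifying loss of free probe limits that bias, and it is unlikely to explain a fivefold gap if the bands are clean.

Report an approximately fivefold apparent preference for ssDNA over dsDNA (1 µM divided by 200 nM). Give both Kd values, and specify that the figure applies to refolded I-2 residues 1–519 with these 50-mers, on ice at pH 8.0 in 60 mM NaCl and 2 mM EDTA.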